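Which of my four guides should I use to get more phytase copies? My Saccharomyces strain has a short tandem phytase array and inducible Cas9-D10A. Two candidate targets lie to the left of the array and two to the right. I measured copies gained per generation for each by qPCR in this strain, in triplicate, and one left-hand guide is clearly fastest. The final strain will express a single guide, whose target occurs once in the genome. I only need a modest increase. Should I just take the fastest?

Yes, take the fastest. Solo rankings can mislead when both flanks are nicked in the same cell, because two strong nicks may expand an array less well than a strong nick with a gentler partner. Your strain will have one guide acting at one site, so that interaction cannot occur, and you have already measured the very arrangement you will use. One nick is often enough for a modest increase. Induce, follow copy number by qPCR, and choose among the resulting clones by phytase activity.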